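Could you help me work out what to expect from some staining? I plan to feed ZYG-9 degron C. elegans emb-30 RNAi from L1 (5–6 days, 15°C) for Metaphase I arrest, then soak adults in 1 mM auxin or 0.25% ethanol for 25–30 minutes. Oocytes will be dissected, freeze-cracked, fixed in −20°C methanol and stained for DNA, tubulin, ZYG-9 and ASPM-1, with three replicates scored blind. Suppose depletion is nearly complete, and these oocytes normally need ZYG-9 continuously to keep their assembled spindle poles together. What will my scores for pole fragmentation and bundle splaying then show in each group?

The emb-30 arrest lets assembled metaphase I spindles accumulate, so a 25–30 minute soak mostly removes ZYG-9 from poles that have already formed. If they need it continuously, they will come apart, and the bundles they held together will splay.

Could the arrest itself weaken the spindles? A long hold may leave a few untidy, but your ethanol group is held just as long, so those appear in your baseline. To mislead you, the arrest would have to create a need for ZYG-9 that oocytes otherwise lack, and you are supposing that they normally have that need.

Expect the ethanol group to score low on both measures, with mostly bipolar spindles, clear ZYG-9 staining, two compact ASPM-1 poles and tidy bundles. The auxin group should have little or no ZYG-9, with ASPM-1 split into several foci or spread out, and bundles fanning apart. Exact percentages can't be predicted, but both pole fragmentation and splaying should be clearly higher with auxin across your three replicates.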